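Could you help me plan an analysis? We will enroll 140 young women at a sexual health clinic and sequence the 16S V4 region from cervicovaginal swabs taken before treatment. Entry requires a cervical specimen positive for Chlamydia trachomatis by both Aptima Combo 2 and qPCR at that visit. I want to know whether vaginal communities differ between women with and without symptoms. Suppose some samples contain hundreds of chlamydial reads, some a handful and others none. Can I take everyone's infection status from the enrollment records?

Yes, use the enrollment results as they stand and run an ordinary comparison by symptoms.

Clinical labels need revisiting when high-risk women serve as chlamydia-free controls on the strength of a negative nucleic acid amplification test. A small number of confirmed cases show that chlamydial reads in such women can reflect DNA the test missed. Your entry rule admits only women who are positive by two assays, so nobody carries a negative label that could be wrong.

1. Define the symptom groups from the clinical records before looking at the sequences. Record every participant as chlamydia-positive.
2. Extract and sequence the swabs with your normal controls, spreading both symptom groups across plates and runs.
3. Trim the primers, denoise and merge the reads, remove chimeras and assign taxonomy. RDP trainset 18 is a suitable reference and resolves C. trachomatis.
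4. Apply your usual depth and abundance filters to all samples alike. Losing a handful of chlamydial reads at this stage changes nobody's group.
5. Keep the women who have no chlamydial reads. Cervicovaginal 16S sequencing misses roughly two in five infections, so plenty of zeros are expected, and they do not overturn a positive test.
6. Calculate Shannon diversity for each sample and compare it between symptom groups. Compare overall composition by PERMANOVA on Bray-Curtis dissimilarities, including the covariates you chose in advance.
7. Test individual taxa for differences in abundance, controlling the false discovery rate, and describe the findings as applying to women with chlamydia.

Analyze every woman whose library passes routine quality control as infected, and divide the cohort by symptoms alone.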